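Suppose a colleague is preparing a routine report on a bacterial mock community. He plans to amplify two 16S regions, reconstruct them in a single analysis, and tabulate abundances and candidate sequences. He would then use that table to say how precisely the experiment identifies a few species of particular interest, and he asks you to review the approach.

The joint analysis is right for the overall profile, but insufficient for his species claims. Combining two regions improves a mock community's average resolution while leaving a substantial minority of species less resolved than their better region does. His table would hide those losses.

He should rerun each region individually with unchanged reads, references and filters. For each species of interest, he should pool candidates across its groups and calculate ambiguity as exp(Shannon entropy) of their normalized weights. Approve the report once both single-region values appear beside each joint value.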